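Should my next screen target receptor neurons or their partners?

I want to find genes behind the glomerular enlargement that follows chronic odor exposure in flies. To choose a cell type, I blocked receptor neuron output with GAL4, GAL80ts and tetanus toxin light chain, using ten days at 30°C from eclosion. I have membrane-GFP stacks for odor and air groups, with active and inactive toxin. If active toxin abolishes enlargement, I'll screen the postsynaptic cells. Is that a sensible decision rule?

A volume measured from labeled axons reflects their health as well as their growth. Tetanus toxin can damage those axons, most readily when flies are young and expression is high. Your schedule combines both, so injury could conceal enlargement and send your screen toward the wrong cells. Normal growth with inactive toxin would not rule that out.

Before choosing, repeat the experiment at a lower dose. Raise the flies at 17°C and let them reach about eight days of adult age there. Give odor or air during four days at 27.5°C, then dissect near day 12. Treat both genotypes alike.

Inspect the axons blind for beads, breaks and disappearance, and back off further if you find them. Also test projection neuron odor responses, because growth under an incomplete block would mislead you too. The schedule has support from just one receptor class, where it lessens damage without being known to eliminate it.

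Finally, divide each volume by the median for air-exposed flies of its genotype. Loss of enlargement with intact, silenced axons would justify looking at synaptic partners.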